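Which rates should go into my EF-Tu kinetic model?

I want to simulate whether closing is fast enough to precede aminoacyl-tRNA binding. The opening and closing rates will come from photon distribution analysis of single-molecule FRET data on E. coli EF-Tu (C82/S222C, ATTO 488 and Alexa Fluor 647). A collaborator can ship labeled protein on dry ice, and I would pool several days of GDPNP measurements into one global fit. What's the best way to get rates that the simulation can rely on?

Get your rates from freshly labeled protein that has never been frozen, even if that means doing the labeling yourself.

Shipping on dry ice commits you to a freeze and thaw. With this construct, that sometimes leaves an additional population at a FRET efficiency of roughly 0.9 to 1, and flash-freezing in glycerol doesn't reliably prevent it. The effect is known only informally, and there's no telling in advance which aliquot will show it. Your fit could treat those molecules as closed, biasing the rates and hence your conclusion about which step comes first. Pooling days would just mix affected and unaffected samples.

Add a GDP measurement, even though your model needs GDPNP rates. GDPNP really does tip EF-Tu toward closed, whereas the nonphosphorylated protein stays mainly open with GDP, so an unexpected peak is easier to see. Fresh protein should give a reproducible GDP histogram without a distinct population above about 0.9.

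If you also want to use the shipped tubes, compare each one with that histogram on the day you thaw it. Pool only those that match, and replace any showing more high FRET with newly labeled protein.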